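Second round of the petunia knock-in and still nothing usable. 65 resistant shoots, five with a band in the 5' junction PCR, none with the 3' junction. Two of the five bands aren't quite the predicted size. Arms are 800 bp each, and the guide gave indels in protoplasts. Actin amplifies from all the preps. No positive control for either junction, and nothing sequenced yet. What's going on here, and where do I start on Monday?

My best bet is that you have a few one-sided insertions mixed with PCR artefacts. Repair often uses homology at one end and end joining at the other. The two odd sizes could be mispriming, rearranged donor or, if oversized, real targeting with end joining on that side. But your 3' assay may simply not work, since actin only shows that the DNA amplifies.

On Monday, repeat the 5' PCR on fresh samples from all five and send the bands for sequencing. Include wild type, alone and mixed with donor plasmid, to expose artefacts. Check that the genomic primers lie outside the arms and bind nowhere else in the construct, or recombined donor could create a junction those controls would miss. A real junction should run from flanking genome through the arm into your insert.

Meanwhile, build both junction controls by overlap PCR or synthesis, dilute them to about single-copy level in wild-type DNA, and run an annealing gradient. Handle them away from your samples. If the 3' control fails, redesign those primers and rescreen.

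If it works and the shoots stay negative, try long-range PCR across the locus and sequence any larger product. One-sided events may still be usable if the insert and gene are intact, so keep all five alive. If insertion destroys the guide site, digest the spanning product with your nuclease and guide, alongside wild type. Self fully resistant shoots first, whatever their junction size. They probably had strong, early cutting, though only progeny can confirm targeting.

If none is real, 65 shoots may just be too few, as precise events often run around one percent or less. Check for indels in a dozen shoots. If they're scarce, improve the guide or nuclease expression. If they're common, screen several hundred shoots or try a geminiviral replicon donor.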